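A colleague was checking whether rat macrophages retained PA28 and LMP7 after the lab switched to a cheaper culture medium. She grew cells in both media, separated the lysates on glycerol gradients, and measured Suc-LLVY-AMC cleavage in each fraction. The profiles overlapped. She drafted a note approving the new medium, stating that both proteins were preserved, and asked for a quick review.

The note vouches for two proteins, yet its only measurement is peptide cleavage. In mouse macrophages, the gradient peak can remain almost intact without PA28α/β. When LMP7 is missing, standard β5 takes its place, and reports disagree on whether cleavage falls, holds or rises. Nobody knows why. Overlapping profiles therefore cannot establish that either protein is still there.

Before approving the medium, she should load equal amounts of protein from each culture and blot for both PA28 and LMP7. PA28β in unfractionated lysate is a reasonable marker, although it can miss selective PA28α loss or failed docking. A clearly weaker band indicates depletion even when the peak looks normal.

The PA28 evidence is thin and findings vary among laboratories, so rat cells may behave differently. If she wants to keep cleavage as a routine quality check, she should first put wild-type, PA28-deficient and LMP7-deficient rat cells through her own protocol. Their separation, compared with replicate scatter, will show whether any useful cutoff exists.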